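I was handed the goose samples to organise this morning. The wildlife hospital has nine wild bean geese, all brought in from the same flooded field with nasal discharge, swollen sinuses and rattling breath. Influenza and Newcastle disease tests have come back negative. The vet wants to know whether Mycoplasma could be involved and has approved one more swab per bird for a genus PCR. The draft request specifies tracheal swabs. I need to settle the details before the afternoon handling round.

Bean geese and a single swab make me pause over the site. If I were looking for carriers among apparently healthy wild geese, I would choose the cloaca, because their mycoplasmas are mostly found there and throat samples miss the bulk of them.

These nine have discharge, swollen sinuses and noisy breathing, though. My question is what is present in a diseased airway, so the airway is what I should sample. A cloacal positive could easily reflect ordinary carriage and would tell the vet very little about the breathing.

The request can stand. I will ask the vet to take a gentle tracheal swab with a fine synthetic tip from each bird stable enough to handle. I will keep the swabs cold in PCR-compatible medium, run the genus assay with extraction and amplification controls, and identify any positives by species PCR or sequencing.

My report should say that Mycoplasma DNA alone does not prove the cause. The vet will need to weigh it alongside the examination and tests for other respiratory infections.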